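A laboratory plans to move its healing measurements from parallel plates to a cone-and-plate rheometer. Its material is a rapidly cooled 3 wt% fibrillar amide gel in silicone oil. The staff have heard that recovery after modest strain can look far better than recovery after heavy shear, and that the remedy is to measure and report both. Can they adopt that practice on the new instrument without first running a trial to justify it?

Yes. A gel of this type can turn liquid-like at 100% strain and rebuild nearly all its stiffness, while a long spell at 700% leaves it with roughly a tenth of its measured G′. Seeing G″ overtake G′ therefore says little about severity, with a cone or with plates.

Choose a probe strain within the linear range of a 1 Hz sweep. Give two fresh loadings 100% and another two a high strain resembling the application, with 700% as a provisional choice. Four rounds of 10 minutes of shear and 50 minutes at the probe strain make one possible schedule. Whichever is chosen must serve for both, as unequal shearing and resting could enlarge the difference. Express every recovery as 100 × recovered G′ / G′ before the first round.

A low reading might reflect a ruined network, but it might also come from slipping, a torn edge or expelled gel. Observe the rim and repeat much lower results on roughened plates, assigning the loss to the material only when it recurs with an unbroken rim.

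The laboratory should adopt the paired test now and quote both recoveries with their amplitudes and durations.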